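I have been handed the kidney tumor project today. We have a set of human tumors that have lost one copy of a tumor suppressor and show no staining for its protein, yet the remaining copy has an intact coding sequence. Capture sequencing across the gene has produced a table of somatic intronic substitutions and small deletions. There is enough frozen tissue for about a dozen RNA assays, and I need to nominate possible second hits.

Most people would sort by SpliceAI and relax the threshold until the plate was full. That could leave out a broken branchpoint, which may score as low as zero. I need an additional selection that ignores this score.

I will run the entire table through BPHunter, using both experimental and predicted sites, and retain changes at a branchpoint or its two upstream bases that score at least 3 out of 10. For deletions I must examine every missing base, since the start coordinate can lie outside the motif. Complete motif losses and hits at the branchpoint or −2 go first, especially where the intron has no alternative site.

Overlap will miss new acceptor dinucleotides between the branchpoint and the normal acceptor, so I will flag those separately, weak ones included. Both groups get guaranteed wells beside the SpliceAI picks, and nobody gets to re-sort them.

These rules come from inherited disease, so their yield in tumors is uncertain. I will spike published variants into the table as a check, then assay for skipped exons and retained introns.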